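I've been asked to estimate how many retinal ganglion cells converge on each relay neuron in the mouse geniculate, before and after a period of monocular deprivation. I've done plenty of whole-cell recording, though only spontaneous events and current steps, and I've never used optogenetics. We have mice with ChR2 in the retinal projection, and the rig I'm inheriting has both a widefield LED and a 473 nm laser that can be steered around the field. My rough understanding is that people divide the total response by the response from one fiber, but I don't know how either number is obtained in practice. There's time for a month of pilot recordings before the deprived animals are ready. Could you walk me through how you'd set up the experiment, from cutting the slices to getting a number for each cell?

I'd use the LED for the total response and the laser for single fibers. Cut 250 to 300 micron parasagittal slices in cold choline or sucrose solution, angled to preserve the optic tract, and recover at 32 degrees for 20 to 30 minutes. Record at -70 mV with a cesium internal containing 5 mM QX-314, and 50 µM picrotoxin in the bath. Keep series resistance below about 10 megohms and compensate, because currents reach several nanoamps.

Give 1 ms LED flashes every 30 seconds, increasing power until the EPSC plateaus. Then aim a small laser spot at axons well away from the cell and raise power from below threshold until success amplitude and failure rate first level off and latency is consistent. A stable plateau that vanishes when you move the spot slightly suggests one fiber. Average about ten successes there, and repeat at several sites, watching for the same axon recurring. Don't just stop at 50% failures, because a barely activated terminal can release less than normal, inflating your fiber count. This may not apply to retinal axons, especially far from their terminals, so check by comparing threshold, plateau and electrically evoked amplitudes.

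Divide the maximum by the mean single-fiber amplitude for each cell. Treat this as an index, since slicing loses inputs and a few strong fibers dominate many weak ones. Also report the fiber fraction (single divided by maximum) and both amplitudes.

Use the pilot month to establish saturation and reliable single-fiber plateaus, falling back on electrical tract stimulation if needed. Compare deprived mice with age-matched littermates, blind and in the same geniculate region. If both eyes express ChR2, separating their inputs requires single-eye labeling, so settle that now.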